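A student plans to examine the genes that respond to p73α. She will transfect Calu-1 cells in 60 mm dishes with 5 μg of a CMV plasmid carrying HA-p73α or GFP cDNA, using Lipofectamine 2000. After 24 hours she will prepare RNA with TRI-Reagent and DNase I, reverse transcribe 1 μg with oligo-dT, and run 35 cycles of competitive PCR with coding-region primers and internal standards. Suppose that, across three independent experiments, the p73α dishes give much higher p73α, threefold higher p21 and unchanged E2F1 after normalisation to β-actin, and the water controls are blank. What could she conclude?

Competitive PCR measures each cDNA against a standard amplified in the same tube, so ratios remain informative even after 35 cycles. The GFP dishes control for the effects of lipid and plasmid uptake.

Coding-region primers also recognise the p73α plasmid, and water blanks would not reveal its carryover. However, TRI-Reagent and DNase I together remove most DNA, while the CMV promoter produces abundant transcript. Any residue could inflate the p73α figure, so quoting an exact fold increase would need a control without reverse transcriptase. It could not produce the p21 or E2F1 results, because neither plasmid carries those genes, and they are what her question concerns.

She can conclude that p73α overexpression reproducibly raises p21 mRNA about threefold in Calu-1 cells at 24 hours, with no detectable change in E2F1 mRNA. Since Calu-1 cells lack p53, the response does not require it. The values average transfected and untransfected cells, and they identify p21 as p73α-responsive without distinguishing direct from indirect activation.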